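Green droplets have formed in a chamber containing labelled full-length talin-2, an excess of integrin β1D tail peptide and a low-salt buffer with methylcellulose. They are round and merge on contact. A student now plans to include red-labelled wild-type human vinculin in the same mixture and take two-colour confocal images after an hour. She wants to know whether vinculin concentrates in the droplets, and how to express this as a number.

Recruitment arises when vinculin finds accessible sites on condensed talin. If talin-2 is closed and vinculin alone must drive condensation, both vinculin head–tail contacts need disrupting, using N773A/E775A plus K944Q/R945Q/K1061Q. Here, however, excess β1D peptide already opens and condenses talin. Such droplets recruit wild-type vinculin, so the student should proceed with the protein she has.

The number follows from how the image forms. Within the detector's linear range, red intensity is background plus a term proportional to labelled vinculin concentration. Subtracting background and dividing cancels the proportionality constant, provided the dye is equally bright in both phases:

Enrichment = (intensity inside − background) / (intensity outside − background).

She should outline droplets in the green channel, measure red intensity in the centres of those well above the resolution limit, and sample nearby solution in the same plane. A chamber without red vinculin supplies the background and reveals bleed-through. Values reproducibly above one indicate enrichment. Salt and sample age should match across repeats, because salt affects condensation and the droplets mature.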